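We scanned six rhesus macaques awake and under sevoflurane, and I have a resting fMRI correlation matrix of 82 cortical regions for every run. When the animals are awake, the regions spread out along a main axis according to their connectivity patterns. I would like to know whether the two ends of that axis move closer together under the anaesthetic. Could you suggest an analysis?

Most people would first try diffusion map embedding with the usual settings, keeping 10% of each row and using normalized angle similarity. That can miss a real contraction. You would retain only about eight connections per region, and the kernel, 1 − arccos(c)/π, turns cosine similarities of 0 and 0.5 into 0.5 and 0.67. Lost contrast is a plausible, though untested, reason for the poor sensitivity. Plan to vary kernel and density widely.

1. Before comparing states, declare cosine similarity at 10% density with alpha 0.5 as your primary analysis. Alpha matters little, so leave it there.
2. Add normalized angle at 10%, 50% and 90% density, which is sparsity 0.9, 0.5 and 0.1 in BrainSpace. Include denser cosine versions too, although the gains may not add.
3. Confirm that every affinity graph is connected. Sparse cosine graphs can fragment, and eigenvalues near one inflate the gradient under λ/(1−λ) scaling. If this happens, raise density for all scans.
4. Calculate each run's principal gradient range, its maximum minus its minimum. Compare states within identical settings, accounting for repeated runs from each monkey.
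5. Repeat this for the second gradient's range and for dispersion, the summed squared distance of regions from their centroid across three gradients.
6. Report every variant with a standardized effect size, and check that the directions agree. If you have recovery scans, see whether the range widens again.

Do not choose a version by its p-value or read a null under the defaults as showing that sevoflurane has no effect. The support for cosine comes from few animals and one parcellation, so your own table of effect sizes is an important check.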